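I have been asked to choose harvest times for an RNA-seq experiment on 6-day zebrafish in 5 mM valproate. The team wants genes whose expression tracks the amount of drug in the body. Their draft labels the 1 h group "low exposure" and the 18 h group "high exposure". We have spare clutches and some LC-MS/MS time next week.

Those labels worry me, because they could be backwards. They assume fixed uptake and clearance rates, but these animals have functioning livers and kidneys, and either rate may shift. My planning guess is that valproate triples between 5 min and 1 h, reaching just 2–3% of the bath, and is back near its early level by morning. A gene that seemed to rise with exposure might then be rising as the drug falls.

That pattern has not held in every lab, so I need our own curve before we buy libraries. I will take pools of six or more at 5 min, 30 min, 1 h, 3 h, 8 h and 18 h on three days. Each gets a 15-second rinse in 1% BSA, alongside dipped controls for carryover. Matrix standards will cover 5–500 µM in tissue.

Then I will label groups by measured concentration, keeping duration separate because effects can outlast drug levels. If there is a drop, I will check bath strength, pH and metabolites. I will also score health, since overnight toxicity could alter expression by itself.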